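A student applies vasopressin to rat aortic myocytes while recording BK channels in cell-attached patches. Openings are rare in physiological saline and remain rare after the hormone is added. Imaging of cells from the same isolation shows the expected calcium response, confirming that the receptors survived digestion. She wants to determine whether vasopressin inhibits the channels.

**1. What would most people try first, and why does it fall short?**

They would repeat the comparison, perhaps with a calcium chelator. However, nearly silent channels can hardly show a decrease, and vasopressin's calcium rise opposes inhibition. Chelation leaves even fewer openings and might disable calcium-dependent inhibitory enzymes.

**2. What should she do instead?**

She should hold calcium high first, using 1 µM ionomycin in saline containing 1.8 mM CaCl2. Once activity plateaus, she adds vasopressin while maintaining ionomycin. This supplies openings, forestalls another calcium rise, and preserves calcium-dependent signaling. With NPo defined as the time-averaged number of open channels, inhibition equals 1 − NPo(both drugs)/NPo(ionomycin).

**3. What must she check, and what can she conclude?**

The approach has little testing across agonists, so she should verify by imaging that vasopressin raises calcium no further. Ionomycin-plus-vehicle cells measure rundown, unitary amplitude reveals voltage shifts, and a receptor antagonist should prevent the effect. A controlled decrease demonstrates inhibition at high calcium, although normally vasopressin might merely prevent activation.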